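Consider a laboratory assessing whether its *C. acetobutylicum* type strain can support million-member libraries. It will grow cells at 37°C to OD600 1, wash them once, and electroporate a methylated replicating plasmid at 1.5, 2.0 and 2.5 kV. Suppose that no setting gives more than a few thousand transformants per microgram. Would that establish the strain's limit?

Every condition in this design uses cells of the same age. When the recipients' physiological state limits transformation, adjusting the apparatus can reveal a ceiling that belongs only to that preparation. Cells from later in growth may be less able to take up DNA, although this explanation remains unproven.

The voltage series would thus describe cells at OD600 1. It could understate the strain's capacity a thousandfold, and a feasible project might be abandoned.

The missing condition is a harvest at OD600 0.2–0.25, from about five times more culture. Wash these cells twice in ice-cold anaerobic buffer, resuspend in 1/200 of the culture volume, add DMSO to 10%, pulse at 2.0 kV and recover for four hours. Because the benefit is inconsistent between laboratories, test a late harvest alongside, at the same final cell concentration and recovery time, before judging the strain.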